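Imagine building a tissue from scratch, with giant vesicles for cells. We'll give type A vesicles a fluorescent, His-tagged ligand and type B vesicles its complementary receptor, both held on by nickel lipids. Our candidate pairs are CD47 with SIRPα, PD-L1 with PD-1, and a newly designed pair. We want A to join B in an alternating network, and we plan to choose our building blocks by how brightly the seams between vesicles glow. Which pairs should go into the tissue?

A glowing seam can join A to A. PD-L1 does that unaided, as does class I peptide-MHC, perhaps through weak interactions cooperating on the membrane. CD47 and SIRPα show no clear self-binding, but that tells us nothing about our new pair.

So image each candidate alone at its building density. Divide seam brightness by the two free membranes added together. Anything beating both a lipid dye and CD58 alone sticks to itself. For those, color A and B differently and score only mixed seams. Keep a pair if these clearly outshine seams with receptor-free partners.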